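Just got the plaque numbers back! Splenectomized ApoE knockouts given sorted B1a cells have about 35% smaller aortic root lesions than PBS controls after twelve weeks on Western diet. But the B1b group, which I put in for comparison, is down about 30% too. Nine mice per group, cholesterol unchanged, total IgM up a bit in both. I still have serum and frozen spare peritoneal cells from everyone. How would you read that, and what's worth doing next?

I'd read that as both transfers protecting. B1b cells also make IgM against oxidized lipids and can reduce atherosclerosis. With nine per group, you can't rank 35% against 30%, so test each against PBS with correction for multiple comparisons.

Next, titrate your sera for IgM against MDA-LDL, copper-oxidized LDL and phosphorylcholine, since total IgM can hide large specific changes. Stain spare root sections for IgM, apoptotic cells and necrotic core too.

Check the sort records for B1a carryover, then stain the frozen cells for viability, CD19, IgM, CD43, CD23, CD11b and CD5. Splenectomy depletes host B1a cells, so their restoration in B1b recipients would suggest contamination. Conversely, B1a grafts can become partly B1b in lymphocyte-deficient hosts, masking a subset difference. That may not hold in yours, so check both subsets against PBS controls and plot each against specific IgM.

For the repeat, use congenically marked donors and add secretory IgM-deficient cells to test whether protection needs antibody.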